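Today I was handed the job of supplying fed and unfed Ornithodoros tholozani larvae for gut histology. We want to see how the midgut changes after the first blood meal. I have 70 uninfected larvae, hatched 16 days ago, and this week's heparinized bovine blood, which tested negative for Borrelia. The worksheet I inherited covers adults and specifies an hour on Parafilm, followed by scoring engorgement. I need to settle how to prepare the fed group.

I should put these larvae straight into blood overnight. The adult procedure would probably leave me sectioning empty guts, because larvae seem too tiny to feed through film, whereas they do engorge when immersed. I will use five per conical microtube, in 100 µL at 35°C. After three phosphate-buffered saline washes and drying on tissue, the swollen ones will go into individual ventilated tubes. Shorter immersions are unvalidated, so I will time a few overnight tubes first and check engorgement, survival and moulting.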